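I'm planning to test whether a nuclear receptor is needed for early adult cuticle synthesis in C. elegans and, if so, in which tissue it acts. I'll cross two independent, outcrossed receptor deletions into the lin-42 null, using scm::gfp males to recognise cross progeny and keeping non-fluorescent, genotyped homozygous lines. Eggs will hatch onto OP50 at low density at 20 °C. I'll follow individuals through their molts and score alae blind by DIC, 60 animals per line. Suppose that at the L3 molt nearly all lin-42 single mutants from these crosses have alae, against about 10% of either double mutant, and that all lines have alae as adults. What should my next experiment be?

The comparison you describe is nearly all animals against about 10%, with 60 per line scored blind, so sampling error is no concern. What matters is whether anything besides losing the receptor could remove the early alae.

A background suppressor could have come in with the males, but your single mutants came through the same crosses and kept the phenotype. Two independent, outcrossed deletions also make a linked passenger unlikely, and the reporter itself is gone.

Timing could mislead you. If you looked at a fixed hour, a slower double mutant might seem suppressed merely because it was younger, whereas a much later look would show alae in everything. Following individuals through their molts puts you at the informative stage. The adult alae also show that the doubles can build the structure, so the requirement concerns making it early.

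Much warmer, hungrier or more crowded conditions could push animals through dauer, which can suppress precocious development. At 20 °C with ample food that is unlikely, and you would notice the detour while following them. I see no reason to delay the tissue question.

For that, expression level matters. Too little receptor could fail to rescue in the correct tissue, while a multicopy array could leak into neighbouring cells or disturb molting itself. Single copies are the sensible starting point. The seam makes alae and is the leading candidate, although the surrounding hyp7 could instruct it.

I would next do tissue-specific rescue in one double mutant, using single-copy, fluorescently tagged receptor driven by a seam promoter and, in a separate line, a hyp7 promoter. Score blind at the L3 molt beside nontransgenic doubles, with rescue meaning that early alae return. Include a native-promoter construct as a positive control, and check that the tag appears only in the intended tissue during L3. I am confident that the receptor is needed for most precocious alae formation in this background, and moderately confident that seam expression will restore it.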